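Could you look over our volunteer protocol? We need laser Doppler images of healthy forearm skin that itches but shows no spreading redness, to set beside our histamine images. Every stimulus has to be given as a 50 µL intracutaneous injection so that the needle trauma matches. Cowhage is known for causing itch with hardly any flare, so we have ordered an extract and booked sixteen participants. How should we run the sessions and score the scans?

Change the agent first. Cowhage is nearly flare-free only on spicules. Injected extract hurts more and gives a flare roughly ten times larger, probably because the liquid reaches deeper mechano-insensitive C-fibres that spicules miss. These fibres drive the axon reflex, and recruiting a few seems to be enough. Injected chloroquine also flares, with pain and little itch.

Use β-alanine and low-dose BAM8-22, which excite mechanosensitive C-fibres while largely sparing the others. BAM8-22 can release mast-cell histamine and leave a small red spot, but that is no reason to reject it at this dose.

1. Prepare β-alanine at 8.9 mg/mL (100 mM) and BAM8-22 at 0.04 mg/mL (about 20 µM) in synthetic interstitial fluid at pH 7.4. Do not copy spicule-loading recipes, which are 10 and 100 times stronger, respectively.
2. Inject 50 µL intracutaneously at separate volar forearm sites, at least 10 minutes apart. Include vehicle and histamine controls.
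3. Scan a field of about 4.5 × 4.8 cm from 30 cm, at baseline and at 1.5 and 3.5 minutes.
4. Collect separate 0–10 ratings of itch and pain every 10 seconds for 6 minutes.
5. Multiply the number of pixels exceeding baseline noise by the pixel area, and keep the larger of the two post-injection values.
6. Start with about 1 cm² as the threshold for widespread flare. Adjust it against your controls, since purely local responses can slightly exceed it.
7. Review any trial with spreading flare or peak itch below 1 before labelling its image, because individuals vary.

The evidence is limited and the depth explanation is an inference, so pilot each combination of agent, dose and route before your booked sessions. Revalidate if you raise the dose, change body site or move to diseased skin.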